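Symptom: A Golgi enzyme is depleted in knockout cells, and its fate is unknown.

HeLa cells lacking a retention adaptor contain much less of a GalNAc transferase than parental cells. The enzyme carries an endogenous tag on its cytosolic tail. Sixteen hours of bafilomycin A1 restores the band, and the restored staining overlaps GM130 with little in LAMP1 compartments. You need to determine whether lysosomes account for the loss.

**Explanation:** Lysosomes may still be responsible. Long bafilomycin exposure can strand an enzyme in the Golgi. This exit block is inferred from localization and varies between lines, so test delivery without the drug.

**Remedy:**

1. Prepare two sets of parental and knockout cultures. Feed them dextran-coated magnetite for 24 hours, then chase for 24 hours.
2. Give one set E64d, leupeptin and pepstatin A for the final 24 hours. Leave the other untreated.
3. Homogenize without detergent and pass the postnuclear supernatant over a magnetic column. Check the captured lysosomes for Golgi and endoplasmic reticulum contamination.
4. Blot for the tag with long exposures, keeping the bottom of the membrane. Small stubs may be detectable even when staining shows nothing.
5. Divide each band by the LAMP1 signal and compare genotypes within both sets.

**Interpretation:** More enzyme accompanied by fragments in knockout lysosomes supports delivery. Digestion can also push the untreated knockout signal below the parental level, so look for a rise with inhibitors, both on blots and in stained cells. If none appears, the question stays open.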